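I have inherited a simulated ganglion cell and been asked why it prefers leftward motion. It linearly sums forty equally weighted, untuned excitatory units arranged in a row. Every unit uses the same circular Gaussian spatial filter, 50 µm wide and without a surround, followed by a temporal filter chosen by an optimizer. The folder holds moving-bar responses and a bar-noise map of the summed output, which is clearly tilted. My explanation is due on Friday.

Can I trust the summed map? It would leave things out if the units differed in size, orientation or surround, because those differences can create selectivity while disappearing in the pooled response. I would then have to map every unit separately.

Here all forty share one circular filter with no surround, so there are no such differences to hide. Only timing varies, and the output map detects that. I will read response timing across positions, confirm that it runs from slow on the right to fast on the left, and report a kinetic gradient.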